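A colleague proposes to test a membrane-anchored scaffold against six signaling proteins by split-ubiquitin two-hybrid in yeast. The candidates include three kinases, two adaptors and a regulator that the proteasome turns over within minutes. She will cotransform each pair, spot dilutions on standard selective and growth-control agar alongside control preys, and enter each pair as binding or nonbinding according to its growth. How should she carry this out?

The regulator that lasts only minutes needs attention, because a growth assay can miss a partner that the proteasome clears quickly. In split-ubiquitin strain NMY51, Tco89 and the unstable prey Rts3 give no signal on ordinary plates but do give one with MG-132, DMSO and SDS, probably because Rts3 is stabilized. Whether that recipe suits her regulator needs checking.

She can keep any clear, controlled positives. If the regulator is negative, she should add 75 µM MG-132, 0.5% DMSO and 0.003% SDS to both selective and growth-control SD agar and score after three days at 30°C. The known gain belongs to the whole mixture, so she should copy it intact.

She should spot the pair and control preys on plain, DMSO/SDS-only and full-mixture plates, and immunoblot both fusions. Pair-specific growth only on the full mixture, with more regulator, supports masking by degradation. If the regulator's level does not rise, a negative remains uninformative. Approve the plan with this retest required before the regulator is entered as nonbinding.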